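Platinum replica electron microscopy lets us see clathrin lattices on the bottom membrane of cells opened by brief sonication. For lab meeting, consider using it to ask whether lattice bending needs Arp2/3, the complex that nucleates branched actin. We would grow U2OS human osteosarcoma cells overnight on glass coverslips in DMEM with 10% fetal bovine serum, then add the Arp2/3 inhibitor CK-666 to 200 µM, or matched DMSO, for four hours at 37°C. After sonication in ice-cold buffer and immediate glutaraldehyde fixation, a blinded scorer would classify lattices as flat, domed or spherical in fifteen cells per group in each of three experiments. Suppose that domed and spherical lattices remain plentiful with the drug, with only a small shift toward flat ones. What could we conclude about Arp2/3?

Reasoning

Curved lattices would argue against a need for Arp2/3 only if they bent while the complex was inactive. They might instead have bent after sonication, since flat clathrin can curve spontaneously on an opened membrane. Your cold buffer and immediate fixation leave little time for that. They might also predate the drug, but pits normally turn over in a minute or two, so four hours should clear them unless they stall.

Stalling is possible, because actin also helps vesicles depart. The number of curved lattices is their formation rate multiplied by their lifetime, so halving one and doubling the other leaves your count unchanged. A buildup of spherical lattices would hint at this.

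The more basic question is whether branching stays suppressed at the lattices. CK-666 binds reversibly and favors the inactive complex, while serum protein may lower its free concentration. Although 200 µM is a high dose, the cell has four hours to respond. As large networks such as lamellipodia shrink, they release actin monomers and Arp2/3, and a delayed lattice has longer to gather activators. Each successful branch then supplies a filament for further branching. A small uninhibited fraction could therefore rebuild the tiny network a pit needs, even while the cell edge looks thoroughly inhibited. Blinding and replication cannot distinguish that from true independence, but your replicas can show whether the branches are there.

I am confident that this result alone would not show that bending is independent of Arp2/3. Surviving branched actin is a substantial risk, though I cannot say how much would remain. Before interpreting the counts, score branched filaments beside lattices in the same drug and DMSO images. If they persist, the inhibition was incomplete and the question remains open. If they are largely gone, you can conclude that lattices can be curved with little branched actin in these cells, while leaving open whether Arp2/3 speeds their bending.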